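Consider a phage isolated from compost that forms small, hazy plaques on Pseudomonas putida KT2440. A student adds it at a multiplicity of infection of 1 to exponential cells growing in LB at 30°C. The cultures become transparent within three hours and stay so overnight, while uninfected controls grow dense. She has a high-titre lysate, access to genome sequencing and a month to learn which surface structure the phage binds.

Hazy plaques raise the question of whether the medium supports selection. When cells display too little receptor, sensitive ones survive and swamp the rare mutants, and another medium must be found first. Here, however, the phage clears exponential cultures in LB. The student should therefore keep LB for precultures, selection, purification and retesting.

She distributes diluted exponential cells into 90 wells, each holding 10⁸ PFU in 200 µL, and shakes the sealed plate at 30°C for up to two days. If K wells remain clear and each received N cells, the mutant frequency is −ln(K/90)/N. She adjusts N until K lies between 20 and 80.

Survivors from independent cultures are streaked three times, confirmed as resistant and sequenced beside the parent. A receptor mutant should leave nearly all phage unbound after ten minutes at a multiplicity of 0.01, and complementation should restore both adsorption and plaquing.

Reports on medium effects are limited and mixed, so she should verify clearing for herself by including a few parent cells with phage in spare wells.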